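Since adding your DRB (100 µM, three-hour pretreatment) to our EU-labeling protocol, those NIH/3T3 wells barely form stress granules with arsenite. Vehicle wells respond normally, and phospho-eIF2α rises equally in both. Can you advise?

This is most likely a real effect of DRB. Transcription inhibition can suppress granules despite eIF2α phosphorylation. It moves nuclear RNA-binding proteins such as HuR into the cytoplasm, where they may keep mRNA released from polysomes soluble. I'd check whether DRB does this on one plate:

1. Compare 0, 15, 60 and 180 minutes of pretreatment. A short treatment may suppress EU labeling while sparing granules.
2. Stain HuR at each time, with and without arsenite. A nuclear to cytoplasmic intensity ratio that falls below vehicle as granules decline fits this explanation, without proving it.
3. Wash DRB out for one to two hours before arsenite. It is reversible, so granules and nuclear HuR should recover.
4. Try triptolide (1 µM, three hours). Matching suppression implicates transcription rather than an off-target effect.
5. Score granules with G3BP1 and eIF3b, since TIA-1 and HuR backgrounds can shift.

If DRB is just your EU negative control, keep it in separate wells and score granules without it.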